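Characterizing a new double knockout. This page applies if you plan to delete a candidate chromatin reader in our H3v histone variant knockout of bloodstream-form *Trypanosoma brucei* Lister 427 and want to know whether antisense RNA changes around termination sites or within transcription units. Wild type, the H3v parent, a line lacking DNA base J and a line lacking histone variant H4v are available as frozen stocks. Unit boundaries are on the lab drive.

Make both poly(A)-selected and rRNA-depleted stranded libraries for every line. In our background, each preparation misses antisense changes that the other picks up.

1. Grow three cultures per line, DNase-treat the RNA, and split each sample between the preparations. Shared input keeps culture differences out of the library comparison.
2. Include wild type, the parent and both other stocks. J loss gives termination-site peaks only in poly(A) libraries, and H4v loss nearly doubles antisense throughout units only in depleted ones, so each preparation gets a positive control.
3. Count strands separately in 5 kb windows, stepping by 1 kb. Assign antisense from each unit's direction, because units run both ways.
4. Convert to reads per million mapped reads and divide mutant by wild type within a preparation. Never cross them, since wild-type antisense is some ten to a hundred times higher in depleted libraries.
5. Plot ratios over unit boundaries, scoring peaks and broad gains separately, because unit averages dilute peaks. Compare with the parent to isolate the new deletion's contribution.
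6. Report findings as antisense changes, since these libraries measure steady-state RNA. Measure nascent RNA before claiming readthrough.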